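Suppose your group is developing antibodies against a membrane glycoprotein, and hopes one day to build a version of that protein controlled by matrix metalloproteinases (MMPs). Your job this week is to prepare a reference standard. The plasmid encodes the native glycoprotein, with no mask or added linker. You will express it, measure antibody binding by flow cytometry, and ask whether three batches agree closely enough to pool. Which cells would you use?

Most people would reach for the ordinary HEK-293T in the incubator, and here they would be right.

It is worth remembering when that choice causes trouble. These cells make MMPs. Give them a protein whose mask hangs on a broadly MMP-cleavable linker, and they can activate it almost completely before you add any enzyme. Labs do not all get the same result, so anyone with such a construct should compare its undigested activity with unmasked and 3C-linker controls. That is the situation in which marimastat, or a line with five MMP genes deleted, can be useful.

Now look at what our plasmid encodes. There is no mask to lose and no engineered linker to cut. This protein is supposed to be fully exposed from the start, and the group's future plans do not change that. An inhibitor would add a variable, and making a knockout would take weeks without helping you answer the question.

So transfect ordinary HEK-293T, stain the three batches beside mock-transfected cells, and pool those that agree within your usual tolerance.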